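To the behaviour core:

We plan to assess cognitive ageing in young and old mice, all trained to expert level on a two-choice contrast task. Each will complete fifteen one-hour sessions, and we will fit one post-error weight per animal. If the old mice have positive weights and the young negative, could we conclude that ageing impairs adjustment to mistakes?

Each weight would summarise a possible mixture, and mixing can hide how one component behaves. A fracture calculator that records only "any previous fracture", for example, obscures the higher risk of people with several.

Your mixture is engaged errors plus errors from disengaged, one-sided spells, which can flip the total from switching to repeating. Old mice might adjust normally and merely disengage more, so the conclusion would not follow.

Please use a hidden-state model (GLM-HMM) as the primary analysis. Select one to four states on held-out sessions, assign trials above 0.8 posterior probability, and compare ages on engaged weights, reporting time disengaged separately. Fit seven lags, and treat persistently positive error weights, or repetition growing across consecutive errors, as contamination.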